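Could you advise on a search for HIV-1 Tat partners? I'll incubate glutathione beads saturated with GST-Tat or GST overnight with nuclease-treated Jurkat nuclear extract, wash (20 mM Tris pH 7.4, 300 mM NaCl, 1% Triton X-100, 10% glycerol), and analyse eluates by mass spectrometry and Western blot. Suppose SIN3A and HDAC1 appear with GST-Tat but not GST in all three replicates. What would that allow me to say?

Let's begin with what we detect, which is any protein still on the beads after washing. If Tat had no affinity for SIN3A, HDAC1 or anything carrying them, we would expect similar traces, or nothing, with both baits. Seeing them only with GST-Tat, by both peptide identification and antibody, tells us that retention depends on the Tat portion.

What else could hold them there? Tat binds RNA and these proteins associate with chromatin, so we might imagine a nucleic acid bridge. We have treated the extract with nuclease, though, so enough protected material would have to survive digestion and washing to carry both proteins every time. That is possible, but it is not the likeliest explanation.

We should also consider charge, because Tat has a very basic patch, it is densely packed on saturated beads, and GST does not mimic it. For weak, indiscriminate attraction to explain the result, it would have to survive washing in 300 mM NaCl, about twice physiological salt. That removes much casual electrostatic binding, while the 1% Triton reduces hydrophobic sticking. Some multivalent binding can persist, so we should look at whether these proteins stand out in the mass spectrometry or sit among a mass of abundant acidic proteins. Nothing given suggests the latter, and a charge contribution would not by itself make an interaction spurious.

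So we can say that SIN3A and HDAC1 from Jurkat nuclear extract reproducibly associate with Tat in vitro under fairly stringent conditions, making them good candidate partners. Since they belong to the same corepressor complex, the likeliest reading is that Tat captures that complex, possibly through another subunit. We would need purified proteins to claim direct binding, and co-immunoprecipitation from Tat-expressing cells to extend the association to cells.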